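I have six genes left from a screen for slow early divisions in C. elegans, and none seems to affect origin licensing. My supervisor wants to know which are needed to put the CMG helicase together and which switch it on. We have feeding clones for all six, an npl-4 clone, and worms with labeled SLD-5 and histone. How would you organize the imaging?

The standard screen pairs each clone with npl-4 RNAi and scores mitotic CMG. It overcalls assembly factors, because losing an activator such as SLD-2 also removes most of that signal.

Feed your six clones without npl-4. Alongside them, run untreated worms, dnsn-1 RNAi as the assembly control, and mcm-10 deletion as the activation control. Above all, catch embryos as meiosis II ends and follow the female pronucleus. Both defects hold its chromosomes condensed for longer. Measure that delay and the enrichment of SLD-5, your GINS marker, over the nucleoplasm, using the controls to set cutoffs.

Sort the genes that cause a delay into two groups. Where SLD-5 enters the nucleus normally but stays off the chromosomes, infer failed assembly. Where it lingers on them, suspect failed activation and check for bound CDC-45.

Leave genes with no delay unclassified, since weak knockdown or redundancy can conceal a role. Genes in the assembly group might also act in activation, which this experiment cannot tell you.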